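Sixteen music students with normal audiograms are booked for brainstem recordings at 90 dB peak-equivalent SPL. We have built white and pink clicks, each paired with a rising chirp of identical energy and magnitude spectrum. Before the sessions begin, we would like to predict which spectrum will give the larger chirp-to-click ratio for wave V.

Each basal region receives its own frequencies plus spread from intense low ones. Model the responses as oscillations of amplitude a and b. Clicks deliver them together, giving a + b. Chirps introduce a phase lag φ, giving only √(a² + b² + 2ab cos φ), which realigning regions cannot restore. Pink raises b relative to a, deepening this loss without improving percentage apical gain. Therefore predict the larger ratio for white.

This mechanism is inferred. To check the loss, subtract successive highpass-masked responses for both stimuli, align each band's pair, and look for negative basal values of 100 × (chirp − click)/click.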